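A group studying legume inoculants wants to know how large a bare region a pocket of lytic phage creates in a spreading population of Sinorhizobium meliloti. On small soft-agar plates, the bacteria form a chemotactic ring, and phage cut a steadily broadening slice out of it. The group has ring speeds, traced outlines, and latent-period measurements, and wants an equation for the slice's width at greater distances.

Begin by giving the attractant its own field, a, separate from the growth nutrient, because its distribution determines where the ring goes.

Cells consume attractant and drift at v = χ∇ln[(1+a/a₋)/(1+a/a₊)], where χ measures responsiveness and a₋ < a₊ are the sensing limits. Differentiating gives v = χ[1/(a+a₋) − 1/(a+a₊)]∇a. The bracket is positive, so cells move toward higher a.

Along an intact ring, that direction is outward. Inside the slice, however, killing removes consumers and a stays high. Each flank thus acquires an inward velocity. The straight-line formula w = 2x tan(θ/2), for width w at axial distance x and opening angle θ, ignores this accumulating turn. The flanks can eventually meet, feeding susceptible cells into a slim infection that moves with them.

Lysis timing also matters. A chain of L equal exponential stages has coefficient of variation CV = 1/√L, so choose L ≈ 1/CV². Using one stage kills many cells too early and, like merging the resources, can wrongly preserve divergence.

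Solve for width numerically. Closure is not assured for this organism, so verify it on a 24-cm plate, waiting for constant width and matching infection and ring speeds.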